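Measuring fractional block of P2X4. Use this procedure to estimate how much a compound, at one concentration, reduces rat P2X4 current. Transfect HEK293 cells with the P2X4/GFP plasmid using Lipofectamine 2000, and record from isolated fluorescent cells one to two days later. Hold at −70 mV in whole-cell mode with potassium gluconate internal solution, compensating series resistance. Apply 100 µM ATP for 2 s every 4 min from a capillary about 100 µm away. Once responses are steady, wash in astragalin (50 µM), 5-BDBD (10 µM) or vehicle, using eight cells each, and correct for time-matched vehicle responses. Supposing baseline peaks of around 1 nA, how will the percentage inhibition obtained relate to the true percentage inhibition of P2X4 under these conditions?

My first question is whether all the ATP-evoked current belongs to P2X4. HEK293 cells have native P2Y receptors, and 100 µM ATP will activate them, releasing calcium that could open other channels. Any drug-insensitive current in the peak would dilute the apparent block. But those responses are slower than direct P2X gating, and at −70 mV there is little driving force for potassium. I would expect roughly tens of picoamps at most. Even 30 pA within a 1 nA peak would only turn a true 50% block into 48.5%. To pull it down to 40%, I would need 200 pA, which is implausible in these isolated cells.

I also wonder about rundown, because P2X4 responses often shrink during whole-cell recording, and that could pass for inhibition. Here, though, the pulses are brief and four minutes apart, the drug goes on only once responses are steady, and the remaining drift is corrected against time-matched vehicle. A substantial bias would require different underlying rundown between groups, and I see no reason for that.

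Then there is the voltage error. With a rough residual series resistance of 2 to 3 MΩ, 1 nA costs me 2 to 3 mV out of about 70 mV of driving force. That error shrinks as the current is blocked, so I would underestimate inhibition by only around one percentage point.

I therefore expect the vehicle-corrected percentage to closely match the true inhibition of P2X4, with any systematic error limited to a few percentage points. It describes the effect of 50 µM astragalin or 10 µM 5-BDBD on the rat receptor at 100 µM ATP and −70 mV, which is what the procedure sets out to measure.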